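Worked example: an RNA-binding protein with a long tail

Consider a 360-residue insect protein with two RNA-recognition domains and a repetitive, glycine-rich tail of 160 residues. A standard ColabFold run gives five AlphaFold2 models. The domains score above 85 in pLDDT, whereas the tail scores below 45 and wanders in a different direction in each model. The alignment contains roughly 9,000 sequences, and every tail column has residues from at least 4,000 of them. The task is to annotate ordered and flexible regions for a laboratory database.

A coil in a low-complexity region should be read alongside the alignment depth in that same region. ColabFold's MMseqs2 search sometimes aligns the globular parts of a protein and almost nothing to its repeats. AlphaFold2 may then return coil for lack of information, and the repeats should be searched again with Jackhmmer before being dismissed. In this example, however, thousands of sequences occupy every column of the tail. Another search offers little benefit, and ordinary annotation can go ahead.

1. Record the depth separately for each domain and for the tail. The relevant figure for the tail is its minimum of 4,000, since the total of 9,000 does not say where the sequences align.
2. Plot pLDDT against residue number for all five models. Mark sustained stretches above about 70 as probably folded and long stretches below 50 as candidates for disorder.
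3. Refine the domain limits with the predicted aligned error plot. Each rigid domain should form a block of low error. Trust the relative orientation of the two domains only if the error between them is also low.
4. Superimpose the models on each domain in turn, and inspect the tail for any recurring local structure. Compare the boundaries with those from a sequence-based disorder predictor.
5. Enter two folded domains and a tail that is predicted to be disordered. Attach the search method, regional depths and mean pLDDT values so that later users can see the basis for the entry.

The tail's coordinates should not be used to measure distances or overall dimensions, because the five models are not a physical ensemble. The annotation also leaves open whether the tail becomes ordered on binding or assembly. If a later project depends on that question, examine the protein in the relevant state by NMR. Circular dichroism would not settle it, as polyglycine-II conformations can resemble disorder.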